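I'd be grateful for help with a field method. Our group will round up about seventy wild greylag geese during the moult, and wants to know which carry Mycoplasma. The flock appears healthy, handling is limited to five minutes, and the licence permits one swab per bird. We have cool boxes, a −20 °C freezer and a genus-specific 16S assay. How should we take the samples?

The decision that can't be repaired in the lab is where that swab goes. Each microbe has its own habitat within its host, and a look in the wrong habitat returns a negative that is indistinguishable from true absence. Knowing where its relatives live in other animals can mislead you.

Most people would choose the throat, thinking of poultry respiratory infections. Goose mycoplasmas, however, are associated with the cloaca and reproductive tract, in healthy wild birds as well as on farms. Throat samples would probably label many of your carriers as clear. The evidence for greylags is thinner than for white-fronted or bean geese, but it points the same way.

So swab the cloaca. Insert a sterile synthetic swab gently, 1–2 cm into the vent, and rotate it against the wall, since you want lining and not just droppings. Put it in PCR-compatible medium in the cool box, and freeze it that day. Use an internal amplification control, as faeces can inhibit PCR. If the licence can be extended, swab both sites in some birds to check that the cloaca finds more.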